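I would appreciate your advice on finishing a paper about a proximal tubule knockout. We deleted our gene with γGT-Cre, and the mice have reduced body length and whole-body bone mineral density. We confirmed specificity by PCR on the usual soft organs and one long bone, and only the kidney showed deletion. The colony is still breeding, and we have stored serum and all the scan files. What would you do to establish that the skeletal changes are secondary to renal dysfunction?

The largest gap is the untested spine. This driver can delete there even when a long bone shows nothing. The vertebrae derive from somites, the cord from neural tube and the limb skeleton from lateral plate, and a short burst of embryonic Cre in any of them is recorded for life. Both of your outcomes depend on the backbone, so here is my plan.

1. Dissect a fresh panel, keeping renal cortex, lumbosacral spine and long bone apart. Add intestine, endocrine tissues and caudal vertebrae, and divide bone from cord if feasible.
2. Assay several mutants, making sure that misshapen animals are represented. Look for germline recombination in muscle or ear, as a positive tail is ambiguous.
3. Check each new litter for curly tails and take spinal radiographs, including mice that seem normal. Give the proportion affected for each genotype. Wedging and fusion can themselves shorten a mouse and raise or lower its apparent density. Suspect a developmental origin when lesions are congenital and focal, especially if they resemble neural or skeletal knockouts of your gene.
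4. Reanalyze your scans by region, measure limb lengths, and assay the serum for minerals and their regulating hormones. If the spine has recombined, describe your two current outcomes as potentially confounded and argue from bones without excision.
5. Trace any spinal signal with a reporter in embryos and adults, then establish whether those cells use your gene at all.
6. Reproduce the renal defect with another proximal tubule driver or one induced in adulthood. Skeletal changes that fail to follow suggest an extrarenal or developmental source. For null/flox breeding, control for heterozygosity with null/flox mice lacking Cre.

I cannot predict what you will find, since the evidence involves only one floxed gene and the causal link to malformation is unproven. You may have renal and local effects together. If you submit without spine samples, specify your panel and acknowledge that axial deletion was not ruled out.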